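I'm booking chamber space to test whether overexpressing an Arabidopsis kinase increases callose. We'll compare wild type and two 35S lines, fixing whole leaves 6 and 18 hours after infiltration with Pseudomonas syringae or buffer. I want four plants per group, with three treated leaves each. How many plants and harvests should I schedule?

Before counting, notice that your groups are defined by a level that the treatment could change. A label earned at rest needn't hold under stress, because both the engineered and the ordinary cells respond.

Infiltrated leaves may lose, keep or gain 35S output, with unexplained disagreement among labs, and induction of the native kinase could erase the transcript difference. If you fix every leaf, you won't be able to tell an ineffective kinase from a vanished excess.

So schedule expression sampling at both harvests, since even 6 hours isn't known to be safe. Three genotypes, two treatments, two times and four replicates make 48 plants. An untreated baseline adds 12, giving 60 plants and three harvests. Halve each leaf, fixing one half and freezing the other for total kinase RNA and protein. Using infection-stable references, judge overexpression against infected wild type from the same hour.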